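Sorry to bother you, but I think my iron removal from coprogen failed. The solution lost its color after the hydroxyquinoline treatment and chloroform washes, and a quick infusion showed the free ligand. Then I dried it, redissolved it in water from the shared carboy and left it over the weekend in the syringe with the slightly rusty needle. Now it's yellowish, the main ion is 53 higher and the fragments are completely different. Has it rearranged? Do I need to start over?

It almost certainly hasn't rearranged, and you don't need to start over. Your iron removal worked, and the ligand then picked up iron again. Binding ferric iron displaces three protons, adding 53 Da, so desferricoprogen at m/z 769.4 becomes coprogen at 822.3. That also explains the yellow color and the different fragments, because the metal changes how the molecule breaks. The rusty needle is the likeliest source, with the carboy water a possible contributor.

If you'd like a quick check, look for a broad absorbance near 435 nm, or the iron-54 isotope peak two units below the main ion at about 6% of its height.

Transfer the solution to a clean, chloroform-compatible tube and repeat the treatment that worked before. A 10- to 20-fold molar excess of 8-hydroxyquinoline in a little methanol, left overnight near neutral pH, is a reasonable starting point. Spin out any rust particles first so they don't keep supplying iron. Wash with chloroform until the washes are colorless, then twice more to clear leftover reagent, and keep the aqueous layer. If it is still colored, give it a second round.

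Freeze-dry it in small aliquots and store them at -20 °C. Redissolve just before use in LC-MS grade or fresh ultrapure water, using polypropylene tubes or acid-washed glass. Replace the rusty needle, use a clean syringe with PEEK tubing, and load it only when you're ready to infuse.

A small 822 peak may persist even in a good preparation, since the ligand scavenges iron from the instrument itself. If the solution is colorless and 769 dominates with its original fragments, carry on with your experiment.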